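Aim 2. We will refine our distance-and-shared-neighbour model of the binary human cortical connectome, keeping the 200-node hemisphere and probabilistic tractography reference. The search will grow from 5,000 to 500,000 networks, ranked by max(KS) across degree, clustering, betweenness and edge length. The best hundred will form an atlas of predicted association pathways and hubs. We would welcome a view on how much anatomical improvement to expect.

Review: This aim pushes harder on a proxy in order to improve something else. A larger search delivers more of whatever the objective rewards, and properties that it scarcely detects may stay where they were.

The objective here rewards realistic distributions, while the atlas requires correct endpoints. I expect a somewhat lower score with little gain in long pathways, of which such models usually recover fewer than one in ten. The atlas would appear better validated without being much more accurate.

The authors should state that max(KS) detects length-matched displacement of short edges more strongly than that of long edges, probably owing to short edges' role in triangles, although long edges matter more for hub location. Because a better score speaks mainly to local structure, the aim needs a separate long-range milestone. Before enlarging the search, measure recovery above 90 mm and degree rank correlation. Within 10 mm distance windows, test whether the rule's favourite long edges are real more often than chance. If they aren't, spend the effort on a new rule, since reranking the same samples by another score is unlikely to put the hubs right.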